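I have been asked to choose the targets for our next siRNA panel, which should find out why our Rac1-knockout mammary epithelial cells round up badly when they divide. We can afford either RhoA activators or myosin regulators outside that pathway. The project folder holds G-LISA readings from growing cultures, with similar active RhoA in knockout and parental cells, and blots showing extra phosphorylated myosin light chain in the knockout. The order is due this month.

I cannot drop the RhoA activators on these readings. Rac1 loss can raise RhoA just before mitosis, and growing cultures contain few cells at that stage. A k-fold rise in a fraction f reads as roughly 1 + f(k − 1), so doubling in a tenth of the cells gives only 1.1-fold.

Before ordering, I will repeat the assay with three subconfluent conditions per line: vehicle, a double 2 mM thymidine block for G1/S, and about 9 µM RO-3306 for 16–20 hours for G2. The G2 dishes matter most. I will lyse them at the end of the block, since the knockout may reach mitosis sooner after release. I need comparable enrichment by DNA content, equal protein and three independent experiments, with total RhoA and myosin phosphorylation measured alongside.

If knockout RhoA exceeds parental RhoA in G2, and Y-27632 restores rounding in unsynchronized cells, I will order the activators, including GEF-H1. Evidence for G2 timing is narrow, so I will also examine G1/S. If every fraction matches, the other panel becomes the better bet.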